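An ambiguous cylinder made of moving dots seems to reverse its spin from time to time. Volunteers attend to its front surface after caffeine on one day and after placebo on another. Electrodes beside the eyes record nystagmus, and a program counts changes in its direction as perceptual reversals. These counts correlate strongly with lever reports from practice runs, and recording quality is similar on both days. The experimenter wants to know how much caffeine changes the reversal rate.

Does the strong correlation justify simply subtracting the rates?

No. Such counters can inflate low rates and deflate high ones, probably understating the change.

Must brief percepts be getting lost?

No. Detecting a fraction h of all reversals while adding f false ones per minute would suffice.

What should the experimenter do?

Evidence is thin, so test this counter. Regress its rates on reported rates, checking against physical reversals, to estimate slope h and intercept f. If both days share them, divide the change by h. Otherwise, correct each day using (rate − f)/h.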